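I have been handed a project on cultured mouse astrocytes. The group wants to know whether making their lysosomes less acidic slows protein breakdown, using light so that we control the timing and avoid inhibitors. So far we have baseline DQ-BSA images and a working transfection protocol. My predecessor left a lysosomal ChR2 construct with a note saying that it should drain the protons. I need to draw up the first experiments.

My first concern is whether that construct would move pH the right way. These cells will have working V-ATPase, and in HEK293T cells ChR2 acidifies lysosomes under that condition. It raises pH only with the pump blocked. Cation loss may let the pump work harder, although that is unproven. I could end up increasing degradation while believing I had removed acidity.

I will therefore start with the chloride pump NpHR3.0, which raises lysosomal pH without inhibitors. That knowledge comes from one cell line, so I must check it in astrocytes.

First, I will coexpress mCherry-tagged lysosomal NpHR3.0 and lysosomal pHluorin, with a second culture expressing only the tag and reporter.

Second, I will take a baseline under dim 488 nm light and stimulate at 594 nm. I will plot F/F0, meaning background-subtracted fluorescence divided by its prestimulation value. I am looking for progressive brightening over one to three minutes, at the lowest power that gives a clear response and leaves controls flat. Any figure in pH units will need calibration.

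Third, if the direction surprises me, I will repeat with bafilomycin A1. A reversal would point to V-ATPase.

Fourth, once the rise is confirmed, I will measure degradation with a DQ-BSA colour that does not overlap my tags, expecting less signal. For long stimulation I will try 80 ms yellow pulses at 5 Hz and about 2 mW/cm² for up to six hours. I need to check both astrocyte survival and whether the pH shift persists. I will not substitute a single cathepsin assay, because B and L can respond oppositely.

Finally, I will include plasma-membrane and nonconducting opsin controls to test whether the effect needs lysosomal location and ion flow. They cannot separate pH from changes in voltage or other ions, so my conclusion will have to allow for those.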